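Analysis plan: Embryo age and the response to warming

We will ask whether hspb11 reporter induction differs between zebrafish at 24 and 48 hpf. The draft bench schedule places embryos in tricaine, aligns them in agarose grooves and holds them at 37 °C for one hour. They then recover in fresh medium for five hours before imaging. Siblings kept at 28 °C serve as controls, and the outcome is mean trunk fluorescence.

Tricaine overlaps the heating hour in this schedule. Because mild warming appears to induce the reporter through muscle activity, both ages could falsely appear unresponsive despite the washout. We will therefore heat the primary groups unanesthetized and immobilize them only for imaging.

At each age, we will cross heating with tricaine exposure, using 20–30 embryos per group, and divide heated by unheated mean fluorescence within each anesthetic condition. Ages will be compared using the drug-free ratios. Ratios near one under tricaine would support activity dependence, although other drug effects would remain possible.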